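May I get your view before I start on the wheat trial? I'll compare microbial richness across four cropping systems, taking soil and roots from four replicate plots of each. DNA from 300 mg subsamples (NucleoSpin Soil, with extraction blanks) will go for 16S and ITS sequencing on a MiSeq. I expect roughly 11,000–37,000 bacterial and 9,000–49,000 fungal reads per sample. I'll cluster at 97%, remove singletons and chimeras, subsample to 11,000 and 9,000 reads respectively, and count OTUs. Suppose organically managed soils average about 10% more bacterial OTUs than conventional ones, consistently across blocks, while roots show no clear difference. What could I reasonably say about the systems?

Let's start with what we are counting, which is the number of distinct sequence clusters in a draw of 11,000 reads. Soil holds far more taxa than that draw reveals, so the count responds both to how many are present and to how evenly their DNA is represented. A more even community could give 10% more OTUs without a longer total species list. That would still be a real diversity difference, so it affects our wording only.

We might worry that subsampling throws away about 70% of the reads in the deepest bacterial library, along with many rare OTUs. But suppose the systems had identical communities. Random draws of equal size would then give about the same counts, whereas unequal libraries could easily create a difference. Subsampling lowers the totals and adds a little noise, but it has no reason to favour organic plots block after block. With counts probably in the low thousands, the variation between draws should be roughly 1–2%, well below our difference.

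What else could add OTUs? Sequencing errors and reagent contaminants can, but they would need to supply roughly a hundred or more extra clusters specifically in organic soils. With DNA-rich samples, common processing, clean blanks, 97% clustering and removal of singletons and chimeras, that is unlikely.

We could therefore reasonably say that organically managed soils in this trial had about 10% higher observed bacterial OTU richness at a standard depth of 11,000 reads, with no clear difference detected in roots. That fits with roots selecting a subset of the soil community, although the root confidence interval may still allow a modest effect. The finding applies to the management systems as whole packages and doesn't by itself show better soil function. We can go ahead with the plan as it stands.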